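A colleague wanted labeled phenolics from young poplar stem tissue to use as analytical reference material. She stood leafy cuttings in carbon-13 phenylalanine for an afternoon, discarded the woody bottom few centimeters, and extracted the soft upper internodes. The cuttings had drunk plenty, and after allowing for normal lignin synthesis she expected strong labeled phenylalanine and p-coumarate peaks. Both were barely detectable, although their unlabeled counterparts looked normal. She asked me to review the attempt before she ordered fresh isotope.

The discarded woody ends met the feed first. Lignifying tissue there probably captured much of the phenylalanine as water continued upward. Her allowance for normal synthesis would also miss any extra consumption caused by feeding, and normal unlabeled peaks don't demonstrate delivery. Arabidopsis stems can hold twenty- to thirtyfold less free label above the basal 2 cm, but poplar needs its own check. Before replacing the isotope, she should repeat the feed, assay rinsed 2 cm segments from the cut upward, and harvest where labeled products are highest, most likely the base.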